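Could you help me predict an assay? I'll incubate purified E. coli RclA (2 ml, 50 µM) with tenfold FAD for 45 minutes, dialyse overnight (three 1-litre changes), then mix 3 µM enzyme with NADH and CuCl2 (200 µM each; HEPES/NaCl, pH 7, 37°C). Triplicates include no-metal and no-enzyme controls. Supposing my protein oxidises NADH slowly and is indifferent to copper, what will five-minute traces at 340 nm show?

I'll follow the FAD first, since free flavin can take electrons from NADH and pass them to copper or oxygen, and your no-enzyme control wouldn't contain it. It starts at 500 µM, with at most about 50 µM bound. Each litre offers a 500-fold dilution, so three equilibrated changes would leave almost none free. Even if dialysis were poor and 1% remained, the roughly 17-fold dilution into the assay would leave about 0.3 µM. Free FAD reacts sluggishly with NADH, so even at a generous ten per molar per second, that would consume only about 0.2 µM NADH in five minutes. I'd need around a hundred times more to see a convincing change, so I can dismiss carryover.

Next I follow the NADH, which gives the signal. At 200 µM it absorbs about 1.24 in a 1 cm path, with bound flavin adding a small offset. Your protein will slowly pass its electrons to oxygen. Copper could also oxidise some directly, but that is slow at pH 7 without a Cu(I)-trapping ligand, and the no-enzyme control measures it.

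I therefore expect both enzyme traces to start near 1.25 (lower in a shorter plate path) and decline gently, almost linearly, with nearly identical slopes with and without copper. The no-enzyme trace should stay almost flat, and subtracting its drift should account for any slight extra slope with copper. Each 0.01 lost per centimetre represents about 1.6 µM NADH. Your protein should look as it is: a slow NADH oxidase with no copper stimulation.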